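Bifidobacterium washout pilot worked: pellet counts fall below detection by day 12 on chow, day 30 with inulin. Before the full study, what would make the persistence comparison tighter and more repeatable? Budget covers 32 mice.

Put the effort into independent cages and denser sampling around washout. I would use 16 cages of two, eight per diet, balanced for sex and litter, and analyze by cage because mice reseed each other through coprophagy. Run two blocks with both diets in each, dosing from one frozen, titered batch.

Keep the pilot's dose and inulin level, use one chow lot, and start diets a week or two before gavage. Chow contains variable fermentable fiber, so a purified diet with inulin versus cellulose is better for a claim about inulin specifically, but it could shift your washout times and needs a check first.

Collect weighed pellets at the same hour at baseline, on days 1 and 2 after the last dose, every two days to day 16, then every three days to about day 42, in both groups. Change cages on a fixed schedule. Plate promptly and anaerobically on cysteine-supplemented MRS with mupirocin, and confirm identity by strain-specific PCR, since inulin can expand native bifidobacteria. Freeze spare pellets for qPCR.

Define washout in advance as the first of three consecutive negatives at a stated detection limit, but keep sampling afterward. Also compare decline slopes, treating negatives as censored, to learn whether inulin slows loss or just raises the starting level. Washout defined this way is the end of detectable shedding, and your strain may or may not linger inside. If you also want to claim loss from the gut, plate proximal small intestinal, ileal, cecal and colonic contents separately from all mice at the endpoint.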